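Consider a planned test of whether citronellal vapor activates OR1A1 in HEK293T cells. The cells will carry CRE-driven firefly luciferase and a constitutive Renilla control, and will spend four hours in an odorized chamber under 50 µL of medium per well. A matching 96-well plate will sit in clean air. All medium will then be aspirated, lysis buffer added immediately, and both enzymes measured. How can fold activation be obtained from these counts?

Begin by asking when the signal is formed. In a live GloSensor vapor assay, cells produce light while they respond, and leaving them under 20 µL instead of 50 µL sacrifices about two thirds of the peak. In the present design, the cells keep their full volume for the entire exposure. Aspiration comes just before lysis, when the response has already taken place, so the standard calculation applies.

To derive it, follow the signal through a well. Receptor activation raises cAMP, which drives production of firefly luciferase. Let a be the amount accumulated per transfected cell over four hours, and let n be the number of such cells. The enzyme is inside the cells and stays behind when the medium is removed. The detection reagent then supplies its substrate, giving a background-corrected count of

F = k × n × a,

where k describes detection efficiency.

Renilla accumulates to an amount b per cell, taken to be independent of the odorant. With its own efficiency j, it gives

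R = j × n × b.

Dividing eliminates the cell number:

Q = F/R = (k × a)/(j × b).

Since k, j and b are common to both plates, a second division isolates the response:

Fold activation = Q(vapor)/Q(air) = a(vapor)/a(air).

No term for the discarded medium is needed, because a was fixed before that medium came off.

In practice, finish the exposure, aspirate gently as planned, and add an equal amount of lysis buffer to every well. Read firefly and then Renilla, and subtract the counts from cell-free wells in each channel. Calculate Q for each well, and treat empty-vector wells in the same way to show any response that does not require OR1A1. Divide the mean Q in citronellal by the mean Q in clean air, and report that ratio as the fold activation.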